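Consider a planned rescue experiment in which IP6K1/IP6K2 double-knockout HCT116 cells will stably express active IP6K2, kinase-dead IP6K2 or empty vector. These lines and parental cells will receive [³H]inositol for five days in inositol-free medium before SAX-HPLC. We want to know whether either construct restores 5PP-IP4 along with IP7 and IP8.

A window's counts sum every labeled species inside it. First exclude the adjacent minor IP5, which rises upon IP6K loss, by setting separate windows with radiolabeled I(2,3,4,5,6)P5 and 5PP-IP4.

Write the lipid-normalized parental signal in the 5PP-IP4 window as W = P + U, where P is IP6K-made 5PP-IP4 and U is everything else. Empty-vector knockout cells, with IP7 and IP8 undetectable, give K = U′. This is well below W but above zero, so a peak in kinase-dead cells does not itself demonstrate rescue.

Subtracting gives W − K = P + (U − U′). With R = K/W, the net IP6K-dependent share is therefore

1 − R = [P + (U − U′)]/W.

This equals P/W only when U = U′. That equality could fail, given that deletion alters the neighboring IP5.

Likewise, a construct with normalized signal S restores the fraction

F = (S − K)/(W − K).

Report F as recovery of IP6K-dependent signal and K as unidentified. Conclude that a construct rescues only if S reproducibly exceeds K and IP7 and IP8 return.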